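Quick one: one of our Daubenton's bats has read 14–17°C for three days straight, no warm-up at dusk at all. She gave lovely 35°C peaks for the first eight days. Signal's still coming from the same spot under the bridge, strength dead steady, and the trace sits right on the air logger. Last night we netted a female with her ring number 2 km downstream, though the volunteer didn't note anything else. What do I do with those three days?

Exclude those three days, because the tag has almost certainly come off. A steady signal from one spot, a trace that follows the air logger and no dusk arousals all fit a shed transmitter, and glued tags often drop at about this stage. Deep torpor can look similar, but she can't have been both under the bridge and in your net 2 km away.

Ask the volunteer whether she had a tag or a bald patch between the shoulders, and check the ring number against the original sheet, since a misread is the only real doubt. Then home in on the signal and look with a torch or endoscope, including the ledges and ground below. If the ring record is doubtful and you find the tag still on a bat, she may be torpid or dead, so check her condition before deciding about the data.

End her record at the last unmistakably warm reading, and code everything afterwards as missing due to tag loss. Keep the first eight days, but leave the final partial day out of daily totals. Look over the last day or two for shrinking peaks or sudden dips, as a loosening tag reads low and can mimic torpor.

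If you recover the tag, run it in a water bath to check for calibration drift.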